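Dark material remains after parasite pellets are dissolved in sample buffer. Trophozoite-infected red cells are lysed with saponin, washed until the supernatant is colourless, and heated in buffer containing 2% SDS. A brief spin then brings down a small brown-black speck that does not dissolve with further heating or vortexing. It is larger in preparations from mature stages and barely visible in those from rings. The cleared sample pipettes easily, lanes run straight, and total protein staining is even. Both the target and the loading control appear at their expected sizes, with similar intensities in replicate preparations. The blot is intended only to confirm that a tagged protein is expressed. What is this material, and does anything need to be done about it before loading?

The speck is haemozoin, the malaria pigment, and nothing is wrong with your preparation. Parasites crystallise the haem released by haemoglobin digestion in the food vacuole, so there is little in rings and plenty in mature stages. The crystals pellet with the parasites after saponin lysis and are largely insoluble in ordinary SDS sample buffer.

Just spin the heated sample at full speed in a microfuge for 2 to 5 minutes and load the supernatant, leaving the last few microlitres behind. Do this at room temperature so that the SDS stays in solution. Moving the cleared sample to a fresh tube before freezing helps keep pigment out of later runs, where carried-over haem can react with ECL reagents and give a signal near the dye front.

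There is no need for more heating or sonication. Straight lanes, even staining and reproducible bands of the expected size show that extraction is good enough to confirm expression, so go ahead and load.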